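When a concentrated trimethoprim–sulfadimethoxine stock is pumped into lambs' drinking water, most of the trimethoprim can fail to arrive, even when sulfadimethoxine is near target and the stock looks uniform. Assaying sulfadimethoxine and inferring trimethoprim from the labelled ratio can therefore overstate its dose more than tenfold. Sulfadimethoxine delivery from the combination can also be erratic, and trimethoprim can linger in troughs for days after treatment.

The likely but unconfirmed explanation is precipitation, since deposits accumulate and trimethoprim dissolves in water to only about 0.4 g/L. Binding to pipes or biofilm is also possible. Organic diluent improves visible solubility at two hours, but mixing it 1:1 with the product does not prevent the shortfall.

Whatever the cause, measure both drugs where the animals drink. A workable schedule is to sample several troughs before each daily stock renewal and 1, 4, 8 and 12 hours afterwards. Compare each concentration with its target, then estimate doses from measured concentrations and water intake. Report any unassayed drug as not determined.

In weaned lambs, even directly dosed oral trimethoprim barely reaches the blood, so better delivery would probably not restore its effect. Sulfadimethoxine alone through a 10% pump is a workable alternative. It usually loses little between stock and trough, although occasional large dips occur.

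If you need trimethoprim, hold fresh stock in clean glass at farm temperature, alongside a control fully dissolved at trough strength. After 12 hours, centrifuge both and assay trimethoprim in their supernatants and same-batch trough water, each against its target. If the control is low, check the assay, storage and product. Otherwise, low stock supernatant shows loss without pipes, so try weaker stock or another product. If only the trough is low, check the pump and try cleaning the lines. If none is low, retest before renewal.

These remedies are not established, so reassay after any change. Moving from a 4% to a 10% pump lets you cut stock trimethoprim from 2 to 0.8 g/L, which still exceeds its solubility in plain water.

The shortfall is known for one liquid product in one water system, with 2 g/L trimethoprim stock and a 4% pump. Its extent elsewhere and its clinical consequences are not established.

Use the labelled ratio to calculate administered doses when you inject or drench well-mixed, undiluted product, or when assays show that your product, stock strength, water and pipework preserve the ratio between renewals throughout a full course. Otherwise, assay both drugs at the trough.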